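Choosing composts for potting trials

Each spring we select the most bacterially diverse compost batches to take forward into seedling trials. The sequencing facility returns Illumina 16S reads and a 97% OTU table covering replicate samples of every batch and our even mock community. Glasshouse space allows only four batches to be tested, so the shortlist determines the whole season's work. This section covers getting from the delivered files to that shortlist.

The usual shortcut is to increase the read cutoff until the mock shows its listed richness. Its abundant members tolerate this, but rare compost taxa do not, so the wrong batches may come top.

1. Confirm that PhiX and other non-16S reads were excluded before clustering, as they create false OTUs.
2. Delete OTUs with at most two reads, then provisionally those under 0.005% of the table total. This conventional starting point clears weakly supported sequences.
3. Code the batches and compare retained OTUs at surrounding cutoffs, because only compost shows what compost loses. Lower the cutoff if credible OTUs abundant in a few samples disappear.
4. Check mock recovery and inspect the extras. Hybrids of reference sequences reveal missed chimeras, and compost sequences suggest contamination.
5. If the mock is still several-fold over, follow up contamination and change pipeline, leaving the cutoff alone. Software matters greatly: QIIME 1 uclust can leave hundreds of spurious OTUs, while UPARSE, mothur and denoisers typically leave few.
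6. Rarefy, then rank identically processed batches at each cutoff. Favour consistent leaders, since true richness is unknown.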